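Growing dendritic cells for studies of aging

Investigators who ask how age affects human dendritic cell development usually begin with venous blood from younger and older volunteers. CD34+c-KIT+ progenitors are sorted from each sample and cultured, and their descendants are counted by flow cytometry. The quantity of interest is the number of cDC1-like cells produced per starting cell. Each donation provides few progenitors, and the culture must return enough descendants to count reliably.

Cord blood methods transfer unreliably to this material, since non-mobilized progenitors may not multiply without feeders and fare badly on OP9 lines alone. They are therefore cultured from the outset on an irradiated layer comprising 75% human bone marrow mesenchymal stromal cells and 25% OP9-hDLL1. Each well receives 3,000 feeders, then 1,000 progenitors and differentiation cytokines. After two to three weeks, expansion is typically near 100-fold, an order of magnitude above OP9/OP9-hDLL1, and cDC1-like cells are relatively more abundant. Findings differ among laboratories, so readers should verify the advantage in both age groups.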